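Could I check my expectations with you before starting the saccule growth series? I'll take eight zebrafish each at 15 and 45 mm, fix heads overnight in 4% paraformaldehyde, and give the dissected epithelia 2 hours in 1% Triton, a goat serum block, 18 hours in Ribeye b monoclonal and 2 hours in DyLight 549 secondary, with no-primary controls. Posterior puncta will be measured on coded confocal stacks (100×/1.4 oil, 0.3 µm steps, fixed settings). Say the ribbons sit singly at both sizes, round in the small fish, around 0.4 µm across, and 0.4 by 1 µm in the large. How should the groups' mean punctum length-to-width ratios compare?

Could staining or optics create or erase that difference? Your objective resolves roughly 0.25 µm laterally, so blur would make a round ribbon about 0.47 µm across and a long one about 0.47 by 1.03 µm. Antibodies add only tens of nanometres, and single ribbons won't merge into false rods. Axial blur is worse, so measure in the image plane, where tilted ribbons will look somewhat shorter. These effects shrink the contrast but shouldn't remove it, and permeabilised, dissected epithelia should label adequately at both sizes. The 45 mm fish should have the clearly higher mean ratio, roughly 2 or somewhat less with tilt, against just over 1 at 15 mm.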